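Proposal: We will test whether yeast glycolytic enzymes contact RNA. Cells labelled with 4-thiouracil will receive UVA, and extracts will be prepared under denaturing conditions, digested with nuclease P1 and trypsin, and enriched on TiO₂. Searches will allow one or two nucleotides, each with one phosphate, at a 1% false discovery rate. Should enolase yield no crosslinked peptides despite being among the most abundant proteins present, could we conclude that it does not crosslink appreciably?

Review: Scarcity of the protein, the usual objection to a negative result, hardly applies to enolase.

My concern is that absence would be judged by a method that recognises only predefined forms. Any variant lacking the expected feature is then scored as nothing. Influenza primers validated mainly on bird viruses can fail on pig swabs full of virus, probably because the swine sequences match poorly.

Your adduct list is similarly selective. An enolase peptide bearing an unlisted mass would go unassigned, and you could dismiss a real RNA contact.

Although P1 leaves 5′-monophosphates, the most frequent adduct in this workflow can be one nucleotide with two phosphates, which a dinucleotide search will not recover. Enter C9H12N2O11P2 (+385.9916 Da) beside the monophosphate (+306.0253 Da). Its persistence after protein phosphatase treatment indicates that the extra phosphate is on the nucleotide. The evidence comes from one laboratory, so tabulate your own adduct frequencies. If enolase is still missing, report that no crosslink was detected with the adducts searched.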